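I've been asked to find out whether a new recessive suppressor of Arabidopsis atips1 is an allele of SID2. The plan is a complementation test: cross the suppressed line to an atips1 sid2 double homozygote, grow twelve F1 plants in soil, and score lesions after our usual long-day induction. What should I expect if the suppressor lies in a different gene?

This test relies on one good copy of each gene restoring the phenotype. That can fail even for a normally recessive allele, since a trait may need more signal than one copy provides.

Every F1 will be homozygous for atips1 and carry a defective SID2 copy. That alone prevents lesions, probably by keeping salicylic acid below a threshold. So I expect clean plants even if the genes differ, and I would wrongly call the mutations allelic.

Because sid2 is a dominant suppressor here, with selfed heterozygotes giving three clean plants to one lesioned, I can't read genotype from this F1. I'll cross the double mutant to plain atips1 as well, to confirm that heterozygotes stay clean in our conditions. For allelism, I'll sequence SID2 in the new line and test whether its suppression maps there.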